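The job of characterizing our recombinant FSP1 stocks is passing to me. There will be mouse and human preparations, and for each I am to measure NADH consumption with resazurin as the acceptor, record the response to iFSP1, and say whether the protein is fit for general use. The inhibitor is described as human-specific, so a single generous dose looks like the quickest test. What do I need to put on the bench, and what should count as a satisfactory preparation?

First I need the right expectation. In this assay iFSP1 inhibits purified mouse FSP1 as well as human, with IC50 values of about 13 μM and 0.3 μM respectively. A generous dose such as 30 μM knocks both down substantially. If I demanded an untouched mouse rate, I would throw away good protein. The human-specific description holds in cells at 10 μM, but I am working with isolated enzyme.

So I need a curve for each species, made from trusted stocks under my own conditions. I will dilute wild-type mouse FSP1 to 3 μM and human FSP1 to 0.3 μM in 375 mM NaCl, 100 mM sodium phosphate, pH 7.0. Each preparation under test goes in at the same concentration as its reference.

I will preincubate for 10 minutes with either 0.1% DMSO or an iFSP1 dilution series that extends below the human IC50 and above the mouse one. Next comes NADH, to 500 μM. I will read absorbance at 340 nm every 15 seconds at room temperature, shaking at 300 rpm, and add 200 μM resazurin once the signal has settled.

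My rate is the slope of the first 10 readings of the reaction. Dividing it by the same protein's DMSO slope gives the fraction of activity remaining, which I will fit against log inhibitor concentration across three independent runs.

I should record the enzyme concentrations beside the IC50 values, since using ten times more mouse protein could exaggerate the gap between species. The reason the purified mouse enzyme responds at all is unsettled, but my reference curves tell me what to expect whatever the cause.

I will approve each preparation that is active in DMSO and follows its own species' curve within run-to-run scatter, including mouse preparations that lose most of their activity at the top dose.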